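Leucine 95 of Rev, an equine virus's RNA export protein, is changed to aspartate to stop it self-associating. I read that the mutant also fails to accumulate properly in the nucleus, making self-association look more necessary than it is. An added nuclear address tag partly helps. Evidently a mutant's label needn't list all its defects.

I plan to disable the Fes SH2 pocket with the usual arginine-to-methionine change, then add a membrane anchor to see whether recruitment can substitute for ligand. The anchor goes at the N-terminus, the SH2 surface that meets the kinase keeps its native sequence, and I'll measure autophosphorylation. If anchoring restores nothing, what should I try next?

My rescue assumes one defect in a domain with two roles, but shared structure lets a single change impair both. Binding is my equivalent of self-association, and support of the kinase is the possible hidden casualty. I might wrongly decide that the pocket must be occupied for Fes to work. Unlike Rev's extra defect, this one would travel with the protein, so another anchor wouldn't help.

Even with its sequence and fold preserved, the activating surface can be perturbed by this mutation, without any ligand involved. Whether that weakens activation is unsettled. My next step should be matched, ligand-free ¹H-¹⁵N HSQC spectra of wild-type and mutant domains, with shifted or absent peaks traced onto the interface. If it is affected, I'll screen other pocket substitutions likewise, and repeat the anchoring with any non-binder that spares it.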